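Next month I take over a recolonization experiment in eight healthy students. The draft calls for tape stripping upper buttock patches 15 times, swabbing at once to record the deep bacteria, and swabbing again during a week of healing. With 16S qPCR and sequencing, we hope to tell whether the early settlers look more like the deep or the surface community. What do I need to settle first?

I need a deep reference with measurable DNA. Fifteen strips here can leave none that a swab and qPCR detect, so the wound can't automatically double as my baseline. Baselines at 0, 5 and 10 strips, with wounds at 15 and everything on separate patches, are a workable starting point.

Since other labs' results are mixed, I'll try those counts and 30 on three volunteers with our tape, against swab, tape and extraction blanks. I'll take the deepest reliably positive level as my deep baseline, then set the wound depth.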